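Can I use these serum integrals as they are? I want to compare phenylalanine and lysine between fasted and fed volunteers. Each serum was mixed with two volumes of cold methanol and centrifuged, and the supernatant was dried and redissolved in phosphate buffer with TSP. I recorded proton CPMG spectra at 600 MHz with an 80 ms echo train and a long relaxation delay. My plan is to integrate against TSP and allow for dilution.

Best answer: Yes, go ahead. CPMG integrals need extra care in intact serum, where binding to protein weakens and broadens metabolite peaks, and the excess width is used to estimate what went missing. Your methanol step removed the protein before the samples reached the magnet, so there is no binding loss to restore, and TSP is a suitable reference. Divide each area by its proton count, take the ratio to TSP's area per proton, and multiply by the TSP concentration and the dilution factor. Then compare your groups.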